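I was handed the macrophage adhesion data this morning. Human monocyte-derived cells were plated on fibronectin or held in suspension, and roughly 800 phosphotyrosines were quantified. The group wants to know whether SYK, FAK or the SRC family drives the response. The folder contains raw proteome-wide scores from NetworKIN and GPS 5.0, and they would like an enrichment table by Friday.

My instinct is to keep only the strongest predictions, but I need these kinases to have different substrate lists. Tightening should help with NetworKIN, at the cost of many phosphotyrosines. With GPS tyrosine models I should expect the reverse between 15% and 4% false positives. If several models rank the same sites highest, trimming throws away exactly the sites that distinguish them.

So I'll measure it for each tool, using all known phosphotyrosines at low, medium and high stringency. I need J = |A ∩ B| / |A ∪ B| for every pair of substrate sets, and a network joining kinases at about 0.5 or above. I expect paralog clusters from NetworKIN and links across families from GPS. The setting with the fewest linked kinases and workable coverage wins, probably low for GPS and high for NetworKIN.

Could famous sites be soaking up the top scores? That isn't established as the cause, but I can plot kinases per site at high stringency against database listings and look for a rise.

I won't demand consensus, since the tools agree poorly. If SYK stays linked to SRC, Friday's table will list them together.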